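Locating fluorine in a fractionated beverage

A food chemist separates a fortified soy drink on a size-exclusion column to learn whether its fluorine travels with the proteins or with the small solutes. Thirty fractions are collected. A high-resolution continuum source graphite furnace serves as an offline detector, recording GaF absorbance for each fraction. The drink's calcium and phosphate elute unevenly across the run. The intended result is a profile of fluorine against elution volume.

Analysts commonly choose one very hot program to cope with every fraction and calibrate it in water. This can distort the profile, because heat strengthens interferences that vary from tube to tube. Calcium that has little effect at 1300 °C can depress recovery by roughly a fifth at 1600 °C, probably by atomizing and forming CaF. Phosphate contributes overlapping absorption that grows with temperature and may resemble a fluorine peak. The detector should therefore run only as hot as efficient GaF formation requires.

1. Condition a zirconium-coated platform at 1100 °C with palladium–zirconium modifier (5 µg palladium) and 30 µg gallium. After cooling, add 6 µL of fraction, 30 µg more gallium and 20 µg sodium acetate.

2. Pyrolyze at about 500 °C. Fluorine escapes above 700 °C.

3. Record the 211.248 nm response from 1000 to 1600 °C for a standard and mineral-rich fractions. Select a temperature slightly above the maximum, normally 1300 °C. Verify recovery in eluent with and without calcium and phosphate, because the size of these effects is only loosely known for other matrices.

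4. Confirm excess gallium from its line near 211.20 nm, and look for dense phosphate structure. Least-squares correction requires an uncontaminated phosphate reference.

5. Dilute concentrated fractions toward 0.1 mg/L fluoride. Intersperse blanks to reveal carryover and the reagent contribution, which can be around 0.03 mg/L.

6. Spike a second portion with 0.1 mg/L at the same dilution, keeping the total under about 0.4 mg/L. With A as integrated absorbance, c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Spectral overlap survives this calculation, so dilute fractions with persistent structure further, as far as the blank permits.

7. Compare identically prepared portions with a fluoride electrode. The two techniques should agree only where the fluorine is present as fluoride.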